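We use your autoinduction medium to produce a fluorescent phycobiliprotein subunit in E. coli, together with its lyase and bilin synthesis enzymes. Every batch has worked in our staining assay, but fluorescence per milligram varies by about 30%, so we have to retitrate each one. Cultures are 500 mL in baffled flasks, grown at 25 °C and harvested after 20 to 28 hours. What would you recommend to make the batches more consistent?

The likeliest variable is the fraction of protein carrying bilin, which shifts with harvest time, aeration and expression level.

1. Fix the harvest time. Sample one culture at 20, 24, 28 and 36 hours, and choose where the purified visible-to-280 ratio plateaus.
2. Standardise the starter, flask and shaking, using 500 mL in at least 2 L, because bilin synthesis needs oxygen.
3. Try 0.5 mM ALA to increase bilin supply, and 20 °C if loading stays low. Autoinduction may make protein faster than bilin, so also compare ratios in ordinary medium with a standard inducer dose and tenfold less.
4. Dose by visible peak absorbance instead of milligrams. This may eliminate retitration even for your existing batches.

Compare each batch with a retained reference. If fluorescence per unit of visible absorbance also varies, suspect aggregation or bleaching, so add size exclusion and protect from light. Failing that, pool several batches and titrate once.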